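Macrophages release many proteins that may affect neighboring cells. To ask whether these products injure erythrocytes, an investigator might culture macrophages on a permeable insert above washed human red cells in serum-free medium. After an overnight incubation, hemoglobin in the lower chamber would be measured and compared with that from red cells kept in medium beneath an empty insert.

Overnight hemoglobin combines spontaneous lysis with macrophage-induced injury. In a shorter microplate assay, human red cells reportedly lyse in saline buffer (PBS) alone, and by inference less with albumin. Secreted proteins might likewise lower background here, hiding injury.

Run medium both alone and with bovine albumin, starting near the secreted protein concentration. If albumin reads lower, adopt it as zero only if a second inert protein agrees. Otherwise present both baselines, and accept borderline injury only when lysis increases with macrophage number or falls with a specific inhibitor.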